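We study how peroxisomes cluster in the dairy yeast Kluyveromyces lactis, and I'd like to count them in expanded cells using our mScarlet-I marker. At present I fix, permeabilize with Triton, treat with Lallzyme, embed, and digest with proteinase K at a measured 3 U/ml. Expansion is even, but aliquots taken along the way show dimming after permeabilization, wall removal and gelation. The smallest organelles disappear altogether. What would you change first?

Skip the Triton before wall removal, add 0.05% fresh glutathione when you cast the gel, and keep protease inhibitors out of the Lallzyme step.

Early detergent costs fluorescence directly and may let a protease impurity in Lallzyme reach your marker, which could explain your first two losses. Glutathione addresses the third by capturing polymerization radicals. Stay at that concentration, because extra weakens the gel. Triton can still be used at 0.2% in the later proteinase K buffer.

The dimming during wall removal makes PMSF look attractive. However, your proteinase K treatment is so light that the impurity may be supplying part of the cleavage that lets the cells swell. Suppressing it risks cramped or warped cells in which neighboring peroxisomes remain unresolved.

I am extrapolating from sparse evidence in fission yeast, so repeat your aliquot measurements with the revised preparation, and include a PMSF sample if you want to test the dependence. Retaining around half the starting brightness would be reasonable. Before counting, verify that nuclei and whole cells have each widened about fivefold.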